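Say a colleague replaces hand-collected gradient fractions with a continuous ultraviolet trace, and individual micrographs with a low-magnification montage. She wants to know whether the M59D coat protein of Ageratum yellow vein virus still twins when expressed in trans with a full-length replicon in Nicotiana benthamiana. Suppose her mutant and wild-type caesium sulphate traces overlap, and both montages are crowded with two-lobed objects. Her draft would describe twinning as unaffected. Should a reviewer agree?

The reviewer should ask for closer images. Expressed this way, M59D bands like wild type and forms plentiful doubles, or adjacent isometric shells, without detectable geminates. A continuous trace still reports buoyant density, which depends mainly on composition. A montage that resolves only two lobes counts doubles and geminates together, including the many doubles in wild type.

She should dialyse identically prepared peaks and settle 10 μL of each on glow-discharged formvar/carbon for 5 minutes. After three 15–20 second washes on water, the grids need 15 seconds of 2% uranyl acetate, blotting and air drying.

The essential change is to use enough magnification to see where the lobes meet. Working from coded electron micrographs, she should credit a geminate only where that boundary is straight and spans the particle's width.

She can expect such boundaries in the control and none in M59D. With those images in hand, she should replace "twinning is unaffected" with "M59D forms shells but yields no detectable geminate particles".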